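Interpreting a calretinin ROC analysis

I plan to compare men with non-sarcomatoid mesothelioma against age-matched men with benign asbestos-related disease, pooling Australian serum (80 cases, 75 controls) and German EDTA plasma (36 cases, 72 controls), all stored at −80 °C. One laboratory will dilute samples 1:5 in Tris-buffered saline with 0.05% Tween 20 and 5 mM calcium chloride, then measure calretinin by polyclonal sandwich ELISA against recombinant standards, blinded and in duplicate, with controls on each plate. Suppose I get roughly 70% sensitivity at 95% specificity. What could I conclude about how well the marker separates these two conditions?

The ELISA responds to antibody-recognisable calretinin, whose conformation depends on calcium, so EDTA could in principle suppress the plasma readings. However, roughly 5 mM EDTA becomes about 1 mM after dilution, against about 4 mM added calcium. Free calcium remains in ample excess, making substantial masking unlikely.

Pooling could also manufacture separation, because cases make up 52% of the Australian samples but only 33% of the German ones. Suppose calretinin carried no disease information and serum simply read much higher. A cutoff at 95% specificity would admit about seven of the 147 controls, all Australian, or roughly 10% of that group. About 10% of Australian cases would also exceed it, giving an overall sensitivity near 7%. A site or matrix offset therefore cannot produce 70%, although it could shift the best cutoff.

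Heterophilic antibodies can bridge a sandwich assay without any analyte, but they would have to affect most cases while sparing nearly all comparable, age-matched controls. That is implausible.

The result would therefore show good separation of non-sarcomatoid mesothelioma from benign asbestos-related disease in these men, detecting about seven in ten cases with one false positive per twenty controls. Sensitivity is uncertain by roughly ten percentage points, partly because few controls determine the cutoff, and each cohort should also be reported separately at that cutoff. A high value supports the diagnosis, while a low one cannot exclude it. Performance in sarcomatoid disease or before clinical diagnosis would need separate testing.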